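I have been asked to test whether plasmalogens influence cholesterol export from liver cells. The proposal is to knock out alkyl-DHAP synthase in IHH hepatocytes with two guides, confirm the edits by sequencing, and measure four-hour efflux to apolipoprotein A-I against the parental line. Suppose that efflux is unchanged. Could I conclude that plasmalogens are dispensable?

The argument requires the pathway to be running before I break it. If the parent is already blocked at another step, I will be comparing two deficient cultures, and their agreement will tell me very little. Sequencing the edit would not expose that.

So does this enzyme function in the parent? It must enter peroxisomes by its PTS2 signal, using PEX7, and IHH cells lack PEX7. They are already markedly short of plasmalogens, as well as α-oxidation, behind reassuring catalase staining and β-oxidation. Unchanged efflux could therefore make me dismiss a lipid that was scarce on both sides. I cannot even call the parental efflux normal, since the consequences for cholesterol handling haven't been measured in this line.

Before ordering guides, I will stain our stock for thiolase as well as catalase, expecting only catalase to be punctate. I will also measure plasmalogens in IHH, HepG2 and control skin fibroblasts together, as C16:0 dimethylacetal relative to C16:0 methyl ester. HepG2 would preserve the liver setting, but some stocks are very low and would recreate the problem. Unless ours is comparable to the fibroblasts, I will propose making the knockout in the fibroblasts.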